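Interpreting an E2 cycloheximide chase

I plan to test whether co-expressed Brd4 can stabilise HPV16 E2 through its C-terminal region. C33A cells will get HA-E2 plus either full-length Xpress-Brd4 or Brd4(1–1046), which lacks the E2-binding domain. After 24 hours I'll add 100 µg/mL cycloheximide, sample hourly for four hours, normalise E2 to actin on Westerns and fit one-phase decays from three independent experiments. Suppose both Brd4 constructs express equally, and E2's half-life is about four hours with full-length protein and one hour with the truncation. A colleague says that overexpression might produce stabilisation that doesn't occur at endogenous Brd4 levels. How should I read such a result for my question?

The important detail is that your comparison is between two equally overexpressed forms of Brd4. Both cultures carry the burden of transfection, extra Brd4 and its bromodomains, and both receive the same cycloheximide treatment. What differs is the C-terminal region, so a general effect of producing a lot of protein would not explain the fourfold difference in E2 half-life.

Your colleague's point would matter if you were claiming that endogenous Brd4 normally sets the lifetime of E2. You are asking whether co-expressed Brd4 can stabilise it, and raising Brd4 is the intended treatment. Even if the effect were smaller at native levels, the answer to that question would be the same.

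The size of the difference is also well within what your chase can resolve. After four hours, about 50% of E2 should remain with full-length Brd4, compared with about 6% with the truncation. Actin is stable enough to serve as a reference over that period, and expressing each curve relative to its own zero time point allows for different starting amounts of E2.

Read the result as showing that co-expressed Brd4 stabilises HPV16 E2 in C33A cells in a manner that requires residues beyond 1046, consistent with protection through the known E2-binding domain. Report the half-lives of about four hours and one hour, with their variation across the three experiments, as a roughly fourfold stabilisation relative to the truncation.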